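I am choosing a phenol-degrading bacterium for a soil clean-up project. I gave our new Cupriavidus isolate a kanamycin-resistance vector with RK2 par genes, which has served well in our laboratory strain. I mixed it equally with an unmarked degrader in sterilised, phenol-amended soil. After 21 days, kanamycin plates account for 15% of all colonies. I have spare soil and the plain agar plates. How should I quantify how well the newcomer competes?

Ordinarily you would subtract resistant colonies from the total and call the rest the competitor, but that also hands it every newcomer cell that has lost the vector. Par-stabilised plasmids can be unstable in wild isolates, whatever they do in a laboratory strain. I cannot predict this for your Cupriavidus, so test it.

1. Grow it alone for about 20 generations without kanamycin, plate on plain agar, and patch at least 100 colonies onto kanamycin.

2. More importantly, make the same measurement after 21 days alone in your amended soil. Call that resistant fraction r. If it is close to 1, accept your counts.

3. If there is loss, find the sensitive colonies on your mixture plates and assign them by genomic fingerprinting. As a rougher substitute, divide the resistant count by the soil r before subtracting.

4. Use the corrected final and initial shares, p and p₀, to calculate [p/(1−p)]/[p₀/(1−p₀)].

Loss may explain only part of the decline. If it is severe, repeat with a chromosomal marker validated against the parent.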